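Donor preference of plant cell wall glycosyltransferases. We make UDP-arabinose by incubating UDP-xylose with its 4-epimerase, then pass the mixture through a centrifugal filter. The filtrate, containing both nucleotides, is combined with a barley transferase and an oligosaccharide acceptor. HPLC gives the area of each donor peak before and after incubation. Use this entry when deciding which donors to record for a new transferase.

1. Add fresh UDP-xylose to some filtrate and watch for epimerisation over the full assay time. Epimerase can survive filtration, letting a transferase that uses one donor drain both. Unspiked filtrate is already at equilibrium and reveals nothing.
2. If the spike converts, remove the activity another way and retest, confirming that the donors survive.
3. Identify which sugar reaches the acceptor, sampling early, because a falling donor peak cannot prove transfer.
4. Offer UDP-xylose that has never met epimerase, then purified UDP-arabinose. Record only donors that yield matching product where interconversion is excluded.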